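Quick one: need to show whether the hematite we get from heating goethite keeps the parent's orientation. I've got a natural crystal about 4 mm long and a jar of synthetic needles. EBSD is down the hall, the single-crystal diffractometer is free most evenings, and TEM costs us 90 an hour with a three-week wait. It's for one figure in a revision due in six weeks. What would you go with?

I'd use the single-crystal diffractometer on a fragment of the natural crystal, measured before and after heating. It gives the orientation relationship directly, costs nothing and should take a few evenings. EBSD is a poor bet because hematite formed at low temperature is porous, nanocrystalline and hard to polish well enough to index.

Cleave off several pieces about 0.1 to 0.2 mm across and screen them, since natural goethite is often a fibrous bundle. Wedge the best in an open silica capillary with silica wool and no glue, and collect the parent data with molybdenum radiation to limit iron fluorescence. Then heat it in air at about 2 °C/min, trying 30 minutes at 280 to 300 °C first. Aim for partial conversion, because having both lattices in one dataset removes any remounting error. Coarse crystals can be sluggish, so go up in 20 °C steps if nothing changes, testing spare fragments first. Finish with about two hours at 400 °C and measure again.

For the figure, show the same reconstructed reciprocal lattice layer before, partway and after. Retained orientation gives hematite spots or short arcs in register with the goethite, whereas random orientation gives rings. You should find hematite [001] along goethite [100] in the Pbnm setting, which is the 4.6 Å axis. State the setting in the caption. Broad spots and two twin orientations are normal, so use longer exposures and inspect the frames even if automatic indexing fails.

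TEM is the better choice if the reviewer's question is specifically about the synthetic needles, or if none of your fragments is single. Partly convert some needles, disperse them in ethanol on a carbon grid, and record images and selected-area patterns from five to ten. Keep the dose low, as the beam can itself dehydrate goethite. Two or three hours would cost 180 to 270, so book a slot now and cancel it if the X-ray figure does the job.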